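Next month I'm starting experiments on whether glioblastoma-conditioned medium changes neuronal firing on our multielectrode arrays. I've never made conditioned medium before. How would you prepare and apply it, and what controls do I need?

I'd condition your neuronal recording medium, such as supplemented BrainPhys, because serum and tumour growth factors can alter firing themselves. Wash glioblastoma cells twice at about 70% confluence, add 10 ml per T75 and collect after 24 hours, recording the cell count. Spin at 300 g for five minutes and 2,000 g for ten, pass through a 0.22 µm PES filter and freeze single-use aliquots at −80°C.

Once firing is stable, record a 15-minute baseline the day after feeding. Replace 25% or 50% of the medium with warmed, CO2-equilibrated conditioned medium, then record at 30 minutes and 4, 24 and 48 hours.

Include these controls on each plate:

- Cell-free medium, incubated and processed identically, is your main comparator, since medium changes alone disturb firing.
- Astrocyte-conditioned medium from matched cell numbers tests tumour specificity.
- Bicuculline at 10 to 20 µM confirms that firing can rise, provided inhibitory neurons are present.

Measure glutamate, glucose, lactate, pH and osmolality in each batch. Glioblastoma cells, particularly serum-grown lines, can release enough glutamate to kill neurons, so check viability if wells go quiet. Serum-free patient-derived monolayers may instead take it up within hours, so low glutamate needn't mean a failed batch. This varies between cultures, so check yours against the cell-free control. If glutamate is high, add a glutamate-matched control, or use 3 kDa buffer exchange to test the larger factors separately.

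Aim for six wells per condition, balanced by baseline activity, across three independent medium batches and neuronal preparations.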